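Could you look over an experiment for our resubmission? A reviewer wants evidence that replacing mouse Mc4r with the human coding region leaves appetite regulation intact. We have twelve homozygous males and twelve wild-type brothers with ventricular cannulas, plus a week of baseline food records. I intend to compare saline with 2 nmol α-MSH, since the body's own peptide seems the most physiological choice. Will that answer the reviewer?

Keep the peptide, but give vehicle, 40 pmol and 200 pmol, each in 2 µL. Your 2 nmol is about fifty times the informative amount, and even 200 pmol can let a less sensitive human MC4R suppress feeding fully. The lower dose reveals lost potency, while the higher confirms that the receptor can respond. These values are provisional, so check in the wild-type brothers that your lower dose is near the least that works dependably. Report the genotype-by-dose interaction, and if every α-MSH group responds maximally, go lower before claiming equivalence.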